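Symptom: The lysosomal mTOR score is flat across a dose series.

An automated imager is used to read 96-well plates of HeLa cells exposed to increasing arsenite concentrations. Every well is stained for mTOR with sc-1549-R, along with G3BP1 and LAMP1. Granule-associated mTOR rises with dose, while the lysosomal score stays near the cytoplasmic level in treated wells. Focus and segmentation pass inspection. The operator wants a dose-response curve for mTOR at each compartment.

Add a matching set of wells stained with Cell Signaling 7C10, and take the lysosomal curve from those. Keep sc-1549-R for the granule curve. These antibodies bring out different pools of mTOR, so a low lysosomal score with sc-1549-R does not show that the protein has left. Longer exposures and new thresholds will not recover a population that the antibody misses.

Duplicate every dose, including zero, on the same plate. Use only one mTOR antibody per well, since both come from rabbit. Have the software calculate mask intensity over local cytoplasmic intensity, using LAMP1 masks in 7C10 wells and G3BP1 masks in sc-1549-R wells. Plot the curves separately, and never sum them or treat their ratio as the distribution of total mTOR. Add Raptor wells if the claim concerns mTORC1, because lysosomal mTOR can persist without it.

The antibody preference has been described only qualitatively, and its cause is untested. Run mTOR siRNA wells for each antibody, paying particular attention to granules, and recheck the patterns whenever the cell line or fixative changes.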